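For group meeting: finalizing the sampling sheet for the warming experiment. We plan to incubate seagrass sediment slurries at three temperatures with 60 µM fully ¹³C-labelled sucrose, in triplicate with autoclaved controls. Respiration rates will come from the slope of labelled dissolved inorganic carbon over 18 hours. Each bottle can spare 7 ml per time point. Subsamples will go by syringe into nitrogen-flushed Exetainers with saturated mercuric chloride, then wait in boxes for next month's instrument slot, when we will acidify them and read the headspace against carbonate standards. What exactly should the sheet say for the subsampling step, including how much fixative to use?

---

The fixative has to stop respiration immediately and keep it stopped for a month. The usual seawater dose, about 0.02 to 0.05 percent saturated mercuric chloride by volume, gives only around 0.1 mM mercury. Seagrass slurry differs from seawater in carrying sulfide, iron sulfides and organic particles, all of which capture mercury. Surviving cells could then respire leftover sucrose in storage, inflating the early points most and flattening the slope. Autoclaved controls would look clean regardless, since they have no active community to escape fixation.

Filtering removes the solid mercury sinks and most cells. It also removes carbonate grains that would dissolve on acidification and add variable amounts of unlabelled carbon. Dissolved sulfide remains, but 100 µl of saturated solution in 6 ml gives roughly 4 mM mercury, which should be ample unless the slurry contains several millimolar sulfide.

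Mercury sulfide precipitation can lower the pH and drive carbon dioxide into the headspace, but nothing is lost if acidification and measurement happen in the same sealed vial. Any abiotic release of label from sucrose should be small and would appear in the autoclaved series. With filtration and that dose, a month of storage is very likely to be fine.

The sheet should read as follows. "Preload each 12 ml Exetainer with 100 µl saturated mercuric chloride, cap it and flush with nitrogen. At each time point, including zero, mix the bottle, let it settle briefly and withdraw 7 ml. Attach a 0.2 µm filter and needle, expel air and the first few drops, and inject 6.0 ml through the septum without venting. Record the time and actual volume, invert to mix, and store dark and upside down. Keep capped until acidification through the septum, and prepare standards with matching liquid, headspace and fixative volumes. Wear gloves and eye protection, and collect all mercury waste."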